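Can you stop doing something just because you are told to? People reaching with a rotated cursor learn to aim off target. To measure their unconscious adaptation, experimenters occasionally tell them to stop aiming. Some aiming probably continues, and gets counted as unconscious learning.

Bacteria are no more obedient. Flood an engineered T7 promoter with its repressor and expression levels off above background, possibly because polymerase slips in after DNA replication. The harder the promoter is driven, the higher that floor. In both cases, we have applied a brake and assumed a standstill.

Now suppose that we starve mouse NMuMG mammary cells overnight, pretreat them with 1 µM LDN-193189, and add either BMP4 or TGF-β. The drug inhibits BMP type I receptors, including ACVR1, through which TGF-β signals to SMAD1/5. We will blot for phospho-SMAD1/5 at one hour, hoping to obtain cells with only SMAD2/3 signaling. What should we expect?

Notice that we are equating a suppressed component with a missing one. Whatever survives suppression stays in the measurement, and is easily credited to something else. Our drug is the instruction to stop, or the repressor, and any surviving phosphorylation is the stray aiming. So the TGF-β lane may read high, tempting you to declare ACVR1 unnecessary.

The analogies cannot tell you which lane will misbehave, or how to fix it. That has to be known. The BMP4 response disappears, but TGF-β leaves a weaker, visible band, possibly because inhibited ACVR1 still holds SMAD1/5 where the neighbouring receptor, TGFBR1, can phosphorylate it. Happily, this phosphorylation is more sensitive to TGFBR1 inhibition than that of SMAD2. So keep the LDN-193189 and add 0.125–0.25 µM SB-431542, far below the 10 µM that silences both arms. Choose the lowest dose that brings phospho-SMAD1/5 down to the unstimulated level while phospho-SMAD2 stays nearly unchanged.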